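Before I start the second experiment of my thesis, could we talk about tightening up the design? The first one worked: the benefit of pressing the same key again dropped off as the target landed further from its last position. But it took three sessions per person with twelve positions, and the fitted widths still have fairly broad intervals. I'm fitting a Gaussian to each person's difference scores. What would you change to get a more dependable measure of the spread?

I'd first replace the individual fits with one hierarchical model of trial-level RTs, with amplitude, baseline and log width varying by person. Pooling steadies noisy widths, and you can try it on your existing data in brms. Let the baseline go negative, since distant repeats can cost time.

Priming may reach further from two or more trials back, so add lags up to about eight, and check whether they need their own width before pooling them with lag one.

Then put more trials where they constrain width: zero distance, around one to one and a half standard deviations out, and a far anchor. This makes nearby moves more predictable, so keep uniform sampling if expectancy matters. If the benefit mostly disappears by the neighbouring position, you need closer spacing instead.

Compare an exponential too, because a same-position spike can distort Gaussian widths, and test both against same-position-only and flat models. Finally, simulate the candidate designs and check width recovery. For a group estimate, more people with two sessions may serve you better.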